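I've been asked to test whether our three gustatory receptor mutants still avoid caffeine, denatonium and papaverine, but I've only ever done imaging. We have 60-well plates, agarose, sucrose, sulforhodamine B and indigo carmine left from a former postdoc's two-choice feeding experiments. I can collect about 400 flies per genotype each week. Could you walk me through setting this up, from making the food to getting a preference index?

I'd offer 1 mM sucrose against 5 mM sucrose plus the bitter compound, so flies that lose avoidance switch to the sweeter food. Run a background-matched control alongside the mutants.

1. Starve groups of 50 flies, 3 to 7 days old, on wet tissue for 20 to 24 hours. Allow a day or two after CO2 before starving.
2. Melt 1% agarose, cool to about 55°C, and add sucrose and either indigo carmine (0.25 mg/ml) or sulforhodamine B (0.5 mg/ml).
3. Add the bitter, starting around 10 mM caffeine, 0.3 mM denatonium or 1 mM papaverine hydrochloride. Always put papaverine in the red food, because it makes indigo carmine less visible over time, which can hide papaverine meals and exaggerate avoidance. Check each mixture for fading or specks, both fresh and after the assay. If you see either, lower the dose or try Brilliant Blue FCF as the blue.
4. Pipette 10 µl per well in a checkerboard, and use the plates that day.
5. Tap flies in without CO2 and leave them for 90 minutes in a dark, humid box at 25°C, at the same time each day.
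6. Freeze the plates, then score abdomens as red, blue, purple or empty, blind to genotype.
7. Calculate PI = (bitter-free color + half the purple flies) / all colored flies. Complete avoidance gives 1, and no preference gives 0.5. Discard plates where fewer than half fed.

Spend the first week on controls. Without bitter, every genotype should strongly prefer 5 mM sucrose, and equal sucrose should give about 0.5. The latter checks for dye bias, which the papaverine plates won't cancel. Then find the lowest bitter doses giving about 0.8 to 0.9 in control flies, because excessive doses can hide partial defects.

After that, your 400 flies make eight plates per genotype weekly: two with papaverine in red, and two each for caffeine, denatonium and a sucrose-only control with the dyes both ways round. Four weeks gives eight plates per condition. Treat each plate as one replicate and compare mutants with the control using Dunnett's test.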